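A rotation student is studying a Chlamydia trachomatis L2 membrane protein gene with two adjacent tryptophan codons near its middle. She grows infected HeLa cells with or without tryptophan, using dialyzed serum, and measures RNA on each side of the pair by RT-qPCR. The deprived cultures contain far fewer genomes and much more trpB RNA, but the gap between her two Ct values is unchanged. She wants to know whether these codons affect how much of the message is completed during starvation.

Start with what a Ct measures. If product doubles each cycle, starting template is proportional to 2^(−Ct). Downstream RNA divided by upstream RNA is therefore proportional to R = 2^(Ct5′ − Ct3′). Dividing treated R by replete R cancels fixed assay differences.

For tryptophan codons to lower R, ribosomes presumably must stall there, exposing the message to termination or decay. Stalling requires a shortage of charged tRNA. The trpRBA operon, by contrast, switches on when its repression lifts, which probably takes only a modest shortage. Host reserves could thus leave bacteria derepressed and barely growing, yet still translating those codons.

This explanation is inferred, but its practical consequence matters: withdrawal can give roughly 100-fold induction and persistence without polarizing ytgCR. Her flat R could mean either an unresponsive gene or insufficient starvation. Separating them dictates the design.

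1. Deplete charged tRNA directly with 120 µM indolmycin from 8 to 28 hours after infection. Use tryptophan-free medium, because the amino acid competes with the drug.
2. Run replete and tryptophan-free vehicle cultures to separate drug from medium.
3. Confirm through host tryptophan degradation with interferon-gamma, titrating from the 0.5 ng/mL suitable for HEp-2 cells.
4. Require ytgD:ytgA to fall below its already low replete value. This shows that polarity occurred, although it does not guarantee polarity within genes, so keep the indolmycin arm regardless.
5. Measure R with 95–105% efficient primers in the target and over similar distances in groEL_1, which lacks tryptophan codons, and ompA, which lacks consecutive ones. Use the shortest exposure that moves the positive control, as ompA may eventually respond too.

Only then is a flat R informative. A falling R would still require codon mutation to implicate her pair. The evidence that treatments differ is limited to one gene, so her own vehicle comparison is worth reporting.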